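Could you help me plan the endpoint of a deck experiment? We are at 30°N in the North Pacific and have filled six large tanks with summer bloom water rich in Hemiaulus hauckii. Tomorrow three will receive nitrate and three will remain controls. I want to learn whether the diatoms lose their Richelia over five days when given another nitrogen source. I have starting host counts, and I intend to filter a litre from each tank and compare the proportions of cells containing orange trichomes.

Change how you score the symbiont before you add the nitrate. In H. hauckii from this region, Richelia can emit only red, like the host's chloroplasts, and interference from the filter hides it. Both treatments could look symbiont-free while almost every cell remains occupied. Your endpoint should be the presence of the trichome itself.

1. At the start and end, mix each tank gently and filter a known volume. Count hosts by species to obtain cells per litre.
2. At the same times, gently concentrate living chains from each tank with a small net. Keep tanks separate, and examine the material promptly in seawater on glass. Do not rely on preserving it for later.
3. Choose cells from many chains and count them while intact. Press the coverslip just enough to crush them, and tease the contents apart. This matters because only some intact cells show their symbionts.
4. Under epifluorescence that passes red light, call a host positive if it holds a trichome with a terminal heterocyst. Note colour and heterocyst number. Call it negative only once its contents are dispersed, and list unreadable cells separately.
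5. For each tank, divide positive hosts by hosts scored. Heterocysts per litre equals that prevalence × hosts per litre × mean heterocysts per positive host.
6. Compare the changes in prevalence and heterocysts per host between treatments, using tanks as your replicates.

Today, look at the same water on a filter, intact on glass and crushed on glass, and repeat that check at the end. Direct filter counts will do if the symbionts are orange and the preparations agree.

The red form is known from field observations in one region, and its cause is unsettled, so do not interpret colour as a sign of nitrate stress. Any effect on nitrogen fixation needs its own measurement.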